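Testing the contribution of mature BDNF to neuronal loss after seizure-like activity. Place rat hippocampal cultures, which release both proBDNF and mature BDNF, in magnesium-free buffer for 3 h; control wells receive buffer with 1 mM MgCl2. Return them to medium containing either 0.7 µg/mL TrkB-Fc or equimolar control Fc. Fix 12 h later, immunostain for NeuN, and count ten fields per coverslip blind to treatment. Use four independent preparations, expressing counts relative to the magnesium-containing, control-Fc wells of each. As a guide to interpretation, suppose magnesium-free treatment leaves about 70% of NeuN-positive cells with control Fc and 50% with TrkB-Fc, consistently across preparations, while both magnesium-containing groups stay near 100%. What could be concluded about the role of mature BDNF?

TrkB-Fc acts as an extracellular decoy, so the comparison asks what happens when released TrkB ligands are withheld during recovery. Loss rises from about 30% to 50%, while uninjured cultures are unaffected, which argues against toxicity of the reagent or a basal survival requirement over this interval.

One concern is that the decoy might also capture proBDNF. However, proBDNF acting through p75 and sortilin generally promotes death, so removing it should improve survival. The observed change runs the other way, meaning that any such capture would more likely mask part of the protection than create it. TrkB-Fc also binds NT-4 and, more weakly, NT-3. These would have to supply most of the protective signal to overturn the interpretation, which is unlikely given the abundance and activity-dependent release of BDNF in hippocampal neurons.

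Another concern is that stressed neurons can lose NeuN staining without dying. To explain the whole effect, TrkB-Fc would have to silence NeuN in a further fifth of the starting population, only after injury, without killing those cells. Some contribution is possible, but death is the likelier main explanation after three hours of seizure-like activity, and a viability stain would confirm it.

The result supports the conclusion that endogenous TrkB ligand, most probably mature BDNF, limits neuronal loss during the 12 hours after seizure-like activity. Its removal costs about 20 percentage points of NeuN-positive cells. The experiment does not establish whether proBDNF causes the remaining loss, what BDNF does during the insult itself, or whether the protection is permanent.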